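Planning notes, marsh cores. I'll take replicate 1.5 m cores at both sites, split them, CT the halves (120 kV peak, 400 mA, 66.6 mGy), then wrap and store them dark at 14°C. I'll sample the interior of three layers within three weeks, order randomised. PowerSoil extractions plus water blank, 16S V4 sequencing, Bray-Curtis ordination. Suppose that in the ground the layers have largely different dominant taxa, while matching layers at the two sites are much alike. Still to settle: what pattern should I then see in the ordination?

If I imagine ending up with a misleading ordination despite a clean water blank, I have to look at what happened before extraction. The blank never goes through the scanner or sits in storage, and randomising the order only stops storage time from lining up with layer or site. Neither would reveal a change shared by all the cores.

Could the X-rays have killed sensitive organisms or damaged their DNA? Even radiation-sensitive bacteria generally need tens of grays for substantial killing, and 66.6 mGy is hundreds of times less. Spoiling a target of only about 250 to 300 bases would take far more still, and freshly killed cells would yield DNA anyway. Even if the sediment absorbed several times the stated dose, I wouldn't expect a detectable effect.

Storage seems the more credible route. Splitting exposes anoxic sediment to air, and microbes remain active at 14°C, so sulfur oxidisers or other opportunists could grow. To change my answer, though, they would have to displace the dominant taxa enough to make different layers converge, or make matching layers diverge. Oxygen usually penetrates only millimetres into wet, organic-rich mud, the cores are wrapped, and I'm sampling the interior. Buried communities also tend to turn over slowly. I could see some drift over three weeks, especially in the shallowest layer or near root channels, but I doubt it would erase differences this large.

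So I should see samples cluster by layer, with three groups each containing replicates from both sites. Bray-Curtis responds mainly to abundant taxa, so distances will be large between layers and small between matching layers at the two sites. Layer should dominate the leading axes, perhaps in depth order if the middle community is intermediate, with any site separation a smaller feature within each group.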